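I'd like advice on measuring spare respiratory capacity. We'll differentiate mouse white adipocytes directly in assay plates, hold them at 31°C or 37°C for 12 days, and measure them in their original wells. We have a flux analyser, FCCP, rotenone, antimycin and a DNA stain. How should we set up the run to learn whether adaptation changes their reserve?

The usual fear is that replating will make adipocytes dedifferentiate, but yours never leave their wells. I would think harder about how to choose one test environment for cells accustomed to two. A treatment can move the conditions under which a system performs best, so testing at the control's setting makes a shifted response look like a lost one. Bacterial mutants can likewise appear to lose indole's protection against an antibiotic when they merely need a different dose, possibly because its benefits and stresses balance differently.

For you, that inherited dose would be the analyser's usual 37°C. It could understate the adapted cells' maximum, and with it their reserve.

Their roughly 2.5-fold basal increase appears at both temperatures, whereas their higher FCCP maximum, evident at 31°C, can disappear at 37°C. We don't know what caps it, but equal maxima there don't mean that adaptation consumed reserve without adding capacity.

Prepare enough plates to assay both groups at both temperatures. Equilibrate for about 90 minutes without CO2 at the assay temperature, and titrate FCCP in each condition, starting at 1 µM. Subtract each well's rotenone/antimycin-resistant rate and normalize to DNA. Then calculate spare capacity as maximal minus basal respiration, and compare groups separately at 31°C and 37°C.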